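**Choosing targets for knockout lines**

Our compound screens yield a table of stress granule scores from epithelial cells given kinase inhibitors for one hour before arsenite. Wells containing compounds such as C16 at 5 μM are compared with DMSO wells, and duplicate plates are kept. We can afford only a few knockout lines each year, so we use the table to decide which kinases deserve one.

1. Stain HuR after each hit, with and without arsenite. C16, like actinomycin D, relocates nuclear HuR and TIA-1, a change correlated with granule suppression.
2. Calculate mean nuclear over mean cytoplasmic intensity per cell. Flag hits falling below DMSO, because their scores may not reflect their nominal targets.
3. Measure eIF2α phosphorylation. Our C16 pretreatment can erase granules without lowering it, so pathway diagrams alone mislead.
4. Before commissioning a flagged knockout, require granule loss after knockdown or at a dose that inhibits the kinase without moving HuR. Otherwise you risk deleting the wrong gene.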